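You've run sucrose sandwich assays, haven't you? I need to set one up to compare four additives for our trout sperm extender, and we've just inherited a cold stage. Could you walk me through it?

I haven't, being an AI, but here is a typical setup.

1. Check the stage calibration against melting pure ice.
2. Prepare additives in extender with 30 to 45% sucrose, identical throughout. Include a blank and a 1 mg/mL PVA positive control.
3. Sandwich 2 μL between clean coverslips and seal with oil.
4. Cool at 20 °C per minute or faster to −50 °C, then warm to −8 °C, purging with dry nitrogen against frost.
5. Photograph at 0, 30 and 60 minutes.
6. Measure at least 100 crystals in each of three sandwiches, comparing growth with the blank.

Get the blank coarsening first, then try three concentrations per additive. Omit egg yolk, which obscures crystals. An additive may inhibit recrystallization only with cells present, though that's uncertain for sperm. Before calling one inactive, retest it and the blank with sperm at your usual freezing density. Confirm promising additives by post-thaw motility and fertilization, since smaller crystals don't guarantee better sperm.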